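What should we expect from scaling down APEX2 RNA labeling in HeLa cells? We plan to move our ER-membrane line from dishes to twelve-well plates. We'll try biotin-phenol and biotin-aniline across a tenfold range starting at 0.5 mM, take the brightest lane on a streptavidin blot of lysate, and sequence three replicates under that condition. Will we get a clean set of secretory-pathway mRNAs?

**Best answer:** You would be optimizing one quantity in the hope of improving another. Selecting for total signal on a substitute target rewards every extra label, wherever it lands, and says little about selectivity for the target you care about.

Your blot reports how much protein is tagged, while your question concerns where RNA is tagged. If HeLa behaves like HEK293T, 5 mM biotin-phenol will win the blot and then deliver more RNA, with substantially more of it off-target. You could mistake those strays for new ER residents. Retreating to 0.5 mM, itself a protein-labeling habit, would probably cost yield just as you cut cell numbers.

The better candidate is 5 mM biotin-aniline, even if its lane is dimmer. In HEK293T it increases RNA recovery without noticeably weakening spatial specificity, possibly because its radicals are quenched before they travel far. The probe alone also leaves viability nearly unchanged.

Since this is an extrapolation to your line, replace the blot with RT-qPCR. Compare 0.5 and 5 mM biotin-aniline, loading for 30 minutes at 37°C and pulsing with 1 mM peroxide for 10 seconds. Measure recovery relative to input for one secretory mRNA and one nuclear RNA that your cells express. Sequence at 5 mM if secretory recovery improves and the ratio between the two is maintained.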